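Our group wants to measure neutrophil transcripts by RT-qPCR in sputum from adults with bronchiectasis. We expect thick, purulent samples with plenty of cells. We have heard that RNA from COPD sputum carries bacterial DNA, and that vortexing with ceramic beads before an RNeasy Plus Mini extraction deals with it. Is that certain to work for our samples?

It is not certain, but it is a cheap precaution and the right place to start. In stable COPD sputum, standard extraction leaves bacterial DNA despite the gDNA eliminator, and small ceramic beads make it undetectable by endpoint PCR.

Consider how that DNA reaches the eluate. The pellet holds both human cells and bacteria. Most likely, some bacteria outlast the lysis buffer and protect their DNA from removal until beads rupture them, though the beads could instead be helping by homogenising a viscous lysate. Both accounts call for mechanical treatment ahead of the column. Both also leave room for a different result in bronchiectasis, where bacterial load and viscosity may differ. Any DNA that remains reads as RNA by absorbance and is invisible to human-specific controls.

That reasoning leads to this procedure:

1. Split the processed cells into aliquots of one million, however plentiful they are.
2. Add the recommended volume of RNeasy Plus Mini lysis buffer.
3. Vortex with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes.
4. Centrifuge for 1 minute at 12,000 × g.
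5. Run the supernatant through the gDNA eliminator and purify RNA from the flow-through, omitting DNase.
6. Test your polymerase without template, because some commercial enzymes carry bacterial DNA.
7. Run universal bacterial PCR on RNA that has not been reverse transcribed. Include an extraction blank to reveal contamination and an RNA aliquot spiked with bacterial DNA to reveal inhibition.

Keep to this kit, since beads do not clear the DNA with TRIzol, Direct-zol or TriPep. Avoid starting with repeated DNase, which consumes material and gives higher Ct values. Remember too that bacterial RNA is not selectively removed, so total yield can overstate human RNA.

Pilot the procedure on a few samples, including your most purulent. Adopt it if only the spike gives a band, and add DNase if sample bands remain while the blanks are clean.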